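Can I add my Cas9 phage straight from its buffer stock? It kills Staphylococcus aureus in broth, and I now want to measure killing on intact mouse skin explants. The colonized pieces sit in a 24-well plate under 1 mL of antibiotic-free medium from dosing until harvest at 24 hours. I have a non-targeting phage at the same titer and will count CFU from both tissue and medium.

Dosing in buffer is the standard choice, and its weakness is that a small drop on exposed skin dries within minutes, probably stopping bacteria from expressing Cas9. That is when a hydrogel is worth using. Your explants stay under a milliliter of medium throughout, so the bacteria remain hydrated and buffer is fine.

Add MOI × CFU particles to each well, with an equal dose and volume of non-targeting phage in the controls. Total the tissue and medium counts per well, then report control mean log₁₀ CFU minus targeting mean log₁₀ CFU.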